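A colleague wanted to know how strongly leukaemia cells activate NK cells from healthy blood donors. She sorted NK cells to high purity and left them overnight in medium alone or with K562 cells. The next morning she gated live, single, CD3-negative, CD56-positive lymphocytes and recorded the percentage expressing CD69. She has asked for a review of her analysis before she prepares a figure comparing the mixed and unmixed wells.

Percentages like these arise by first choosing which events count as NK cells and then scoring a marker within them. They are comparable as long as the gate captures NK cells equally well in each condition.

That can fail when the partner cells are activated T cells. NK cells can acquire CD3 during contact with them and may also stain dimly for CD4, so excluding those markers removes real NK cells from the mixed wells. Such experiments call for labelling the purified NK cells with a tracking dye beforehand and gating on the dye.

Her partner cells, however, are K562, a myeloid leukaemia line with no surface CD3, and her NK cells were highly purified. The wells contain no activated T cell population to donate the marker. Her gate is appropriate, and she has no reason to repeat the work with dyed NK cells.

She should make the ordinary checks that the larger K562 cells and doublets are excluded, apply a consistent CD69 threshold, and plot the paired values for each donor.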